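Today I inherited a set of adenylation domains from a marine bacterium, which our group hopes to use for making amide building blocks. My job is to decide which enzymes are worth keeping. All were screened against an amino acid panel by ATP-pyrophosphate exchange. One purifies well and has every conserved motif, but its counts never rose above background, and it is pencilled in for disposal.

These counts arise when adenylation reverses and puts labelled pyrophosphate into ATP. I could therefore be discarding an enzyme that effectively only runs forwards. Evidence for this is thin, so I will check by trapping its adenylates with hydroxylamine.

Across the panel, I will incubate 10 µM enzyme, 5 mM substrate, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in Tris (pH 8, 30 °C, 16 hours). After adding acidic ferric chloride and spinning, I will read at 540 nm. Colour clearly above both no-enzyme and no-substrate controls means I keep it.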